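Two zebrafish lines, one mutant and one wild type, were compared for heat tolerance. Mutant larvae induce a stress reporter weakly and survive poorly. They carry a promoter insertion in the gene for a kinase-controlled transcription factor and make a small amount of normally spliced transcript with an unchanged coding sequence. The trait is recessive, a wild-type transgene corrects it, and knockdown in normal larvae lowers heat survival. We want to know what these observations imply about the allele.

Begin with how a factor produces a reporter signal. In a simple model, expression is E = B + nq, where B is expression without the factor, n is its abundance and q is its effect per molecule. For a factor that switches, q is negative without signaling and positive with it.

Under stress, a mutation can therefore lower E in two ways. Reducing n moves E down toward B. Altering the protein so that q stays negative pushes E below B. Either can leave too little expression for survival, and either can be masked by a normal copy.

For a missense allele, then, we must separate the two. Knockdown in the mutant reduces n, which raises E only if q is negative, and a null supplies B.

Here the coding sequence and splicing are unchanged. The larvae make ordinary protein that responds to the kinase in the ordinary way, so the mutation affects only n. The usual inference holds without a reversion test. Classify the insertion as a partial loss of function caused by reduced expression, citing the low transcript level and the rescue.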